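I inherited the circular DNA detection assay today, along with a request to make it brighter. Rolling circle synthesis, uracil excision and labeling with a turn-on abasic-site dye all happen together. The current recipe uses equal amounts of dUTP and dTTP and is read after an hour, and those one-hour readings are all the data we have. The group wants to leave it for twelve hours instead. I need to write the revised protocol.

I cannot just edit the incubation time, because the best dUTP share depends on it. Half dUTP suits an hour. High shares lose their lead after something like 100 minutes, though, and by twelve hours I expect less than 2% to be brighter. Quenching between closely packed labels is a plausible reason, but it has not been demonstrated. Our existing readings all end too early to help.

My draft will say 1%, pending a full-length run. With dUTP plus dTTP fixed at 1 mM, I will use 0, 5, 10, 20, 100 and 1,000 µM dUTP, plus our present 500 µM for reference. I will follow every well for twelve hours, subtract the well without dUTP, and judge by the last reading. The traces will show whether sparse labeling keeps gaining after dense labeling stalls. A win for 5 µM means extending downward before I replicate the best level and its neighbors.

These rough figures may not transfer between systems, so the protocol will require retitration for any new template, enzyme, dye or nucleotide concentration.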